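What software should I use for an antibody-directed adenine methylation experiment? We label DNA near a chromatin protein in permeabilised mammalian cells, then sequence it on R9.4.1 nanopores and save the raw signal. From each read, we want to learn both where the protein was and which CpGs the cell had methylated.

Use Nanopolish or nanoHiMe for CpGs, as their hidden Markov models remain accurate beside 6mA. Megalodon's all-context model is tempting because it offers both marks, but the adenine label shifts the current and spoils many of its CpG calls.

Treat log-likelihood ratios from 1.5 upward as methylated and from −1.5 downward as unmethylated, ignoring the remainder. Detect 6mA separately, preferably with nanoHiMe, in approximately 50-bp windows, then pair the results by read and position. Testing has been limited, so confirm agreement with bisulfite data within labelled regions as well as outside them.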